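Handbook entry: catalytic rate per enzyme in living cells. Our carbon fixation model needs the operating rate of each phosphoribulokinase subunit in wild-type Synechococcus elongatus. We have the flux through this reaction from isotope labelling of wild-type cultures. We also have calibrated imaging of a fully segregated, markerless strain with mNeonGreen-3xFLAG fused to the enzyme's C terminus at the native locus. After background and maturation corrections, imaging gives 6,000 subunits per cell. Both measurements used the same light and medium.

The flux comes from wild-type cells, but the enzyme count comes from tagged cells. In this organism, expect this tag to leave about half the normal amount of protein, even for a Calvin cycle enzyme with its regulatory sequences intact. Dividing the flux by 6,000 would probably make each subunit look twice as fast as it is.

1. Confirm that the imaged culture was segregated and markerless. Remaining untagged alleles lower the signal, while a retained selection cassette can raise it.

2. Calculate wild-type copies as tagged copies / r, where r is the ratio of tagged to wild-type abundance. Until r is measured, use 0.5, giving **about 12,000 subunits per cell**. Calibration and maturation corrections do not cover this step, because they account only for molecules that are present.

3. Divide the wild-type flux, in molecules per cell per second, by 12,000. Both terms now refer to the same kind of cell. Keep the wild-type flux, since tagging may alter flux too.

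4. Run the model with counts from roughly 9,000 to 15,000, and also with no loss and a larger loss. The default rests on few proteins and may not fit this one.

5. If the conclusions change across those runs, measure r. Grow about four cultures of each strain side by side and compare whole-cell lysates by mass spectrometry. Use native peptides shared by both forms, so that the signals are comparable.

6. Normalize to the bulk proteome and inspect binding partners separately. A partner can fall along with the tagged enzyme and would hide the loss if used as a loading control.

7. Check a western blot for free fluorophore, which inflates the count. Then take the ratio of the corrected count to any absolute measurement from similarly grown untagged cells. Correlation with published abundances cannot expose a shared loss.

Drop the default if the fusion mislocalizes or changes cell shape, and do not reuse it for Sec-exported proteins.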